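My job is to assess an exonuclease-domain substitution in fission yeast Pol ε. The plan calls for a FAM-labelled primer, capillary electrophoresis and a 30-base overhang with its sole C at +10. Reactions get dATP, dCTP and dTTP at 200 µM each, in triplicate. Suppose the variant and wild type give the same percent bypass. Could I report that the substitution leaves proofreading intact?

I'd be arguing from an absence of difference, on just one type of error. That has force only if complete loss of proofreading would have changed the number. If the normal enzyme already fails to correct this error, equality is what I'd get from a harmless substitution and a crippling one alike. Triplicates would merely make the tie more precise.

My error is whatever goes in opposite C. With this nucleotide mix, wild-type human Pol ε can traverse C about as readily as enzyme with no exonuclease activity. It mostly uses A, which may dodge editing, though that hasn't been proved. Laboratories don't all find the same thing, and I can't assume that the yeast enzyme follows suit. Still, I'd risk calling a real defect benign, so a tie would be inconclusive.

I need an exonuclease-dead control, plus templates with a unique A, G or T to run beside the C one. For each I'll leave out the complementary dNTP and hold the others at 200 µM. I'll match polymerase activities, put DNA in several-hundredfold excess, and check that percent bypass stays flat over four one-minute samples. I'll report no detectable defect only if the variant tracks wild type on templates where the dead control plainly bypasses more.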